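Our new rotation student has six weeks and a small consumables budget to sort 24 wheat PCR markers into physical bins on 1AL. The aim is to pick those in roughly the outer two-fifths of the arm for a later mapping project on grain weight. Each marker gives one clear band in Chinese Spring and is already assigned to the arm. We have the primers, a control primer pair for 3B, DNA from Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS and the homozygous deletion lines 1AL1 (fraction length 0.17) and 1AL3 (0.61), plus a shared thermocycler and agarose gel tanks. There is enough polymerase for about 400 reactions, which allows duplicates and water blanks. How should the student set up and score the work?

We want the outer two-fifths, and the 1AL3 breakpoint at 0.61 sits almost exactly on that boundary. Fraction length is the portion of the arm retained, so a marker beyond it should be missing from both deletion lines. One between 0.17 and 0.61 should survive only in 1AL3, and one nearer the centromere should survive in both.

Could a band come from somewhere else? A single product might hide copies of the same size from 1B or 1D, making a distal marker look proximal. That seems unlikely for markers already assigned to the arm, and we would see it as a band persisting in the nullisomic-tetrasomic and ditelosomic 1AS, both of which lack 1AL. Stray template or carried-over product should show in those lanes or the water blanks.

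Since we are selecting on absence, a failed reaction could also pass for a deletion. But the 3B primers will show whether each DNA amplifies, Chinese Spring tests each marker mix, and duplicates should catch occasional dropouts. The breakpoint is only a cytological estimate, though that hardly matters when we want roughly the outer two-fifths.

Five DNAs and a blank, in duplicate for 24 markers, come to 288 reactions. Running the 3B pair on the same set adds 12, leaving about 100 for repeats, which should fit comfortably into six weeks.

So we go ahead as planned, running the 3B control first and then keeping each marker's full set together in one PCR run and gel. We score a marker when duplicates agree, Chinese Spring is positive, and both stocks lacking 1AL and the blank are negative. Presence in both deletion lines means proximal to 0.17, presence in 1AL3 alone means 0.17–0.61, and any contradictory pattern is repeated or left unassigned. Markers absent from both go forward to the grain weight project.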